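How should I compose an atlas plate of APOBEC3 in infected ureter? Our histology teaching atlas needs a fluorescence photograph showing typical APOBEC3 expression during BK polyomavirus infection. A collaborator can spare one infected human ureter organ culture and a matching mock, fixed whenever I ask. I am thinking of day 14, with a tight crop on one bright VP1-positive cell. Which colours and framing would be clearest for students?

The fixation date will matter more than the colours. Day 14 tissue is full of viral protein but has almost no APOBEC3 to photograph. By day 21, APOBEC3 is widespread around late-stage infected cells as they are shed. Most of the cells expressing it lack viral antigen, so a portrait of one VP1-positive cell would crop out your subject.

Co-label VP1 and APOBEC3, add a nuclear stain, and include an APOBEC3-positive control. Search for nuclear inclusions, dissolving nuclei and VP1-positive cells lifting off the surface. Extrusion is not seen in every culture, so look through several levels, and don't present a field without it as evidence that APOBEC3 is absent.

Show VP1 in magenta and APOBEC3 in green, with separate channels beside the merge and the mock at identical exposure. Put one arrow on a departing infected cell and another on an APOBEC3-positive, VP1-negative neighbour, and give the harvest day in the caption.

Ask your collaborator for about day 21, and frame a whole focus with its surrounding urothelium.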